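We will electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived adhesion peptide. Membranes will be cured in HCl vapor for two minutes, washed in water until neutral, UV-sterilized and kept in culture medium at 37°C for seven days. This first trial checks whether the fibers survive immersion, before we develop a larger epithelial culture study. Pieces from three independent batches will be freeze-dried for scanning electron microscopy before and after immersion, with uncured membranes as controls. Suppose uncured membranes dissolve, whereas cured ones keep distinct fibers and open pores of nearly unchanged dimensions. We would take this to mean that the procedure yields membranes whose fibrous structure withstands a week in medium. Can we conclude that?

The claim is a modest one, and it holds if the immersion is a real challenge, the final images show the original fibers, and the outcome is reproducible. Seven days in medium at 37°C is the very condition named in the claim, and the membranes will have undergone washing and sterilization as they would in use. Three independent batches are reasonable evidence of reproducibility for a first trial.

Polyvinyl alcohol can resist water through crystallinity alone, so survival need not always reflect curing. Here, however, the uncured membranes dissolve, which ties survival to the treatment. Two minutes of acid vapor might also cure only the outside of a mat. Yet a substantially uncured interior would have a week to dissolve through open pores, and the expected collapse or fusion is hard to reconcile with nearly unchanged fibers and pores.

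The point most open to doubt is whether a freeze-dried specimen fairly represents what was in the medium. Freezing can create pores, and even strands, in a featureless polyvinyl alcohol gel. But ice growth would not plausibly rebuild an electrospun network with the same fiber diameters and pore sizes seen before immersion, in three separate batches. Nor would dried salts or medium proteins mimic one. Drying can also reverse swelling, so the fibers may be thicker and the pores narrower while wet. That would matter to a claim about hydrated dimensions, but fibers that swell and return to their original form have still survived.

Some polymer or peptide could leach without visibly changing the network, and residual glutaraldehyde could affect cells. These possibilities bear on composition, adhesion and toxicity, which belong to the later epithelial study. The present conclusion depends on none of them.

If the results are as described, the authors can conclude that the procedure yields membranes whose fibrous structure withstands a week in culture medium. The trial should go ahead as planned.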